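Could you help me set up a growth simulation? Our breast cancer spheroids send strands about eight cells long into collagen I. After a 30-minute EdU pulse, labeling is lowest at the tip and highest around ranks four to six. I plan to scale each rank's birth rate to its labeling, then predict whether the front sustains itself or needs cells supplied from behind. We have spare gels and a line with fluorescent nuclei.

Measure where births occur before assigning those rates. Cells can copy their DNA as followers and move forward in G2, so your model could put births too far back and miss a flow of cells into the front.

1. Score each rank for S (EdU), M (phospho-histone H3), G2 (cytoplasmic cyclin B1 without phospho-histone H3), and Ki-67. G2/S and M/Ki-67 ratios that climb tipward suggest drift. Base provisional birth rates on raw mitotic fractions.

2. Film your line, since drift is not a consistent finding across labs. Count divisions per cell-hour at each rank. Align about a hundred tracks backward from division and average signed velocity relative to the advancing tip.

3. For each phase fraction ρ, use ∂ρ/∂t = D∂²ρ/∂x² − ∂(Vρ)/∂x + entry − exit, with x measured from the tip. Obtain diffusivity D and velocity V from tracks, making tipward G2 drift negative. Derive transition rates from phase durations, and let each mitosis produce two cells.

4. Fit position-dependent cycle entry to your EdU profile. Predict the front's supply only once the model reproduces the observed mitoses.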